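The rim of a rat's retina holds few ganglion cells, and it is the rim that gets lost in dissection. Count the remainder perfectly and the density still comes out too high. Any trimming that favours one kind of territory changes the average, even when nothing within that territory has changed.

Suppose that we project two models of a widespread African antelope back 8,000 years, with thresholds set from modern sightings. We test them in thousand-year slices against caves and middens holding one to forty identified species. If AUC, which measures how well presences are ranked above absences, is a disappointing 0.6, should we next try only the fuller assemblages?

That would trim the map much as scissors trim a retina, and the score would describe different ground. Species-poor sites are the rim: they can lie mostly where the model predicts unsuitable habitat. Removing them takes away easy correct absences and missed presences, leaving rich sites in favourable country, whether or not they contain the antelope.

So specificity, the true skill statistic and AUC may fall while sensitivity and precision rise, though evidence for that direction is limited to one species. Use the filter to test your comparison, without counting on a rescue. Keep the thresholds fixed, begin with every site, and raise the minimum species count by ones to five or ten, stopping if presences or absences run short. Report both counts at each step, and see whether the same model stays ahead.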